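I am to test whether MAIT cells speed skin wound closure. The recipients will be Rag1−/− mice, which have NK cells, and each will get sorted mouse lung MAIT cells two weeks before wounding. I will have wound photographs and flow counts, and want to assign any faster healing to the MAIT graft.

Conventional passengers could grow out: in Rag2−/−γC−/− hosts they reach almost a tenth of the graft. There, early anti-CD4 plus anti-CD8 leaves them undetectable, hardly changes eventual MAIT frequency, and still yields CD4+, CD8+ and double-negative MAIT cells. That preservation isn't established with NK cells present. So I'll split one sort, give half the recipients 0.1 mg of each antibody intraperitoneally on days 2 and 6, and compare purity and absolute subset numbers on day 14. If both are satisfactory, I'll wound treated recipients alongside antibody-only controls and follow every subset.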